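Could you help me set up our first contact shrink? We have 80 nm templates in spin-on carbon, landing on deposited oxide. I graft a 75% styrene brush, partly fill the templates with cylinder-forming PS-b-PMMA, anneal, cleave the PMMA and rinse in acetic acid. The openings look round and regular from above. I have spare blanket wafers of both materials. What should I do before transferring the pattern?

Use those spares to learn which block each surface prefers, because brush composition won't tell you. Your carbon may favor PS while your oxide still favors PMMA. That pairing lays PMMA across the floor and traps tens of nanometers of PS between it and the cylinder, hidden from above.

Anneal a lamellar PS-b-PMMA film, 1.25 periods thick, on brushed and unbrushed pieces of each wafer. Under an optical microscope, islands signal PS wetting and holes signal PMMA wetting, provided PS is on top. Keep bare oxide as your PMMA-wetting reference, especially for hot anneals.

If brushed carbon gives islands and brushed oxide gives holes, plan for a plug. Its size is known only for a narrow range of conditions, so measure yours by cross-sectional TEM after the rinse. Divide that thickness by the in-hole etch rate and add overetch to set a directional oxygen step, checking that the mask can afford it. Then run the fluorocarbon etch, strip, and verify the openings and their diameters in the oxide.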